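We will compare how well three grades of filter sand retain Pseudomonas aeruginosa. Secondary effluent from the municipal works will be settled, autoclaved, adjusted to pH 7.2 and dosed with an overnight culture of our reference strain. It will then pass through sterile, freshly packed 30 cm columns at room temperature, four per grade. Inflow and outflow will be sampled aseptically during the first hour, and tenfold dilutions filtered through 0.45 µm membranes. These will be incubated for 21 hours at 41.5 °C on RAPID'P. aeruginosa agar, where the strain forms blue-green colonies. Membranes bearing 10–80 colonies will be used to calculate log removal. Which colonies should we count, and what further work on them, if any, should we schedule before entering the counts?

Start with what can reach the membranes. Secondary effluent carries a mixed community, but yours is autoclaved before you add a single known strain. The columns are sterile and the sampling is aseptic, so the only living organism you expect in the outflow is the one you put in.

Could another species imitate its colour? With untreated effluent that would deserve thought, but here a lookalike would have to survive sterilisation or enter by accident, then grow on selective agar at 41.5 °C and turn blue-green. One hour in freshly packed sand also gives a stray contaminant almost no time to multiply. Subculturing or identifying colonies would therefore tell you what the design already makes very likely.

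Next, consider whether you might miss your own cells. Selective agar and a warm incubation can reduce recovery, especially after injury. However, a brief passage through sand at room temperature and near neutral pH is gentle. Inflow and outflow are plated identically, so any shared proportional loss cancels when you calculate log removal. You also know that this strain gives the expected colour on this medium.

What about the counting itself? Crowding could merge colonies or blur their colour, but your upper limit of 80 keeps that risk small. Counts near ten are noisier, which affects precision rather than identity, and your four columns per grade will show the overall scatter. Nor would further work on the colonies reveal whether they arose from single cells or small clumps.

So count all the blue-green colonies at 21 hours on membranes bearing 10 to 80, and enter them directly as Pseudomonas aeruginosa, with no confirmatory work scheduled. Correct for dilution and filtered volume, then take the base ten logarithm of inflow concentration divided by outflow concentration for each column. I am very confident that this is sufficient for a sterile system dosed with one known strain.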